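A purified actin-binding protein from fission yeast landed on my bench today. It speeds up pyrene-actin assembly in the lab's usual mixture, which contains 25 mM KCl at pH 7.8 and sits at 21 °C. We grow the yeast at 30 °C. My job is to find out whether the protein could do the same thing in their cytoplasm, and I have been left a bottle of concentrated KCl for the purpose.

KCl alone could give me a false negative. It screens electrostatic binding, while warmth and lower pH favor assembly and may compensate. I need all three set together for this yeast, so I will use 30 °C and look up its cytoplasmic pH and salt, adjusting the pH warm. The old low-salt mixture will run alongside to show that this aliquot works. For each condition, I will divide the maximum slope by that of actin alone. Such recovery is known for activated talin-vinculin, and only the measurement will tell me whether my protein shares it.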